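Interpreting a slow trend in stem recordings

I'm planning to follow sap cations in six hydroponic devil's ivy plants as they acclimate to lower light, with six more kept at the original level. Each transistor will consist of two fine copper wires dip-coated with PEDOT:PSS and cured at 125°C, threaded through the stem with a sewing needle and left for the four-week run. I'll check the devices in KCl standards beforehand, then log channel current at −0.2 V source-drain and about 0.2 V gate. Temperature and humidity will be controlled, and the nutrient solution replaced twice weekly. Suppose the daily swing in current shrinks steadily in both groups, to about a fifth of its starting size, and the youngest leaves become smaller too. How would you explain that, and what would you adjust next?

A shrinking daily swing and smaller leaves might suggest acclimation, with less transpiration and ion transport under lower light. But the plants kept at the original light level change in the same way, so the cause is something both groups share.

Could it be the wound from leaving fibers in the stem? Some browning and sealing around an implant is expected and can weaken its contact with sap. A fine, inert thread would damage only a few of this plant's scattered vascular bundles, though, and would be unlikely to stunt new leaves.

Your wires are not inert. PEDOT:PSS is acidic and permeable to water and ions, so it will not protect copper from sap, and a positive gate bias encourages the copper to dissolve. As a rough illustration, 1 µA of corrosion current for four weeks releases about 0.8 mg of copper, while leaves typically suffer at a few tens of micrograms per gram of dry weight. Much would stay near the wire, killing adjacent tissue, and some could travel upward. Corrosion would also degrade the coating and its contacts, which a brief KCl check beforehand would not predict.

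There is an electrical problem too. If copper runs continuously from source to drain, it short-circuits the polymer, so even the early daily swings may not represent cations.

The best explanation is therefore corroding sensors, with copper injury the likely cause of the smaller leaves. Rebuild the channels on an insulating thread, such as silk or polyester, use a coated thread or platinum gate, and keep copper connections sealed outside the plant. Before repeating the light comparison, run unimplanted, thread-only and powered-sensor plants side by side, which will also reveal any shared nutrient or root problem. Recalibrate the devices afterward and section the stems to confirm that both sensor and tissue last four weeks.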